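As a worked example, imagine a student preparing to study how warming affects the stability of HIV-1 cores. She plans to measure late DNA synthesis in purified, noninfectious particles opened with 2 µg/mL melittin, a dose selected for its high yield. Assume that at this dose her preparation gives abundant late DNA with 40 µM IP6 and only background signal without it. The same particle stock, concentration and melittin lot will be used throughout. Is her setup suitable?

Selecting melittin by yield causes trouble when the chosen dose lets late DNA form without added IP6, as can happen beneath approximately 2.5 µg/mL. Synthesis then becomes a weaker guide to capsid stability, and 10 µg/mL, at 50 nM capsid protein, is the first alternative to try. The deciding evidence is the comparison with and without IP6. Here, withdrawal takes a strong signal down to background, so the requirement is fully visible, and her materials will stay the same. The student should keep 2 µg/mL and begin the warming experiment.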